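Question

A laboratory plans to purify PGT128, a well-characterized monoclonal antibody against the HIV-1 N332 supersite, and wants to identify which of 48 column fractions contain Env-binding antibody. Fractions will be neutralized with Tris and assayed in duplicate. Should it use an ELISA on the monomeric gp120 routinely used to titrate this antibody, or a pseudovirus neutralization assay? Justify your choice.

Model answer

The ELISA substitutes a component for the whole target, which can understate interactions that rely on context. A mutant of the gene activator EWS/FLI, for instance, looks nearly inactive on an isolated DNA repeat but works on the full promoter. Some broad polyclonal plasmas likewise depend on N332 yet resist gp120 depletion. Reports conflict, so such plasmas need checking on single and double glycan knockouts in several backgrounds.

For a false negative to arise, however, the antibody must bind the monomer poorly. These fractions contain a single familiar N332 monoclonal, known to bind this gp120, and no hidden population with other requirements.

Choose the ELISA. Run dilutions with the usual blank and standard, and pool the fractions across the binding peak.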